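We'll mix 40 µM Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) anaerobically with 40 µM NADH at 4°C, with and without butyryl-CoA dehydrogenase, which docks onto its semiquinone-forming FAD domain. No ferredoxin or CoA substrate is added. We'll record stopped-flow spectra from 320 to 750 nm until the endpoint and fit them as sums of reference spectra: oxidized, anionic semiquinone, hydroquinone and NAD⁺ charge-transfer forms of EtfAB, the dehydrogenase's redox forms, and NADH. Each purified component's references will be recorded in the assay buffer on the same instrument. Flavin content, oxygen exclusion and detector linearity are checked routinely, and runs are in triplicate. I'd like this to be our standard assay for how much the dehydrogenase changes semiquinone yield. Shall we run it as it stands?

The assay requires reliable absorbances, a defined supply of electrons, and reference spectra that describe every species present in both mixtures. The checks on oxygen, flavin content and linearity cover the first two reasonably well. Without ferredoxin or CoA substrate there is no sustained turnover, and electrons passing to the dehydrogenase are allowed for by including its redox forms.

The completeness of the references is less secure. They come from separate components, so using them for the mixture assumes that docking changes the amounts of the species without changing their spectra. Yet the dehydrogenase binds the very domain that carries the semiquinone. Altering that flavin's hydrogen bonding and solvent exposure could shift its spectrum or its pKa, allowing a neutral semiquinone to form. The only EtfAB radical in the fit is anionic.

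Would that matter? The anionic radical absorbs strongly near 370 nm, whereas the neutral form has a broad band at roughly 550 to 650 nm, overlapping the NAD⁺ charge-transfer absorption. The fit could assign neutral radical to charge transfer, or to a dehydrogenase semiquinone if one is included. It would then report a loss of EtfAB semiquinone when the radical had merely become protonated. With so many broad components, the residuals might still look acceptable, and triplicates would repeat the error.

Protonation on docking is a risk rather than an established result here, but it would affect only the dehydrogenase-containing arm and so could imitate the effect being measured.

I would not adopt the assay as it stands. First, titrate the assembled complex and each protein alone with dithionite in the assay buffer, without NADH or NAD⁺, to expose any new long-wavelength radical band, and add any complex-specific spectrum to the fit. Second, check the fitted total radical against quantitative EPR of NADH-reduced endpoints with and without dehydrogenase. Make it the standard assay once those totals agree.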